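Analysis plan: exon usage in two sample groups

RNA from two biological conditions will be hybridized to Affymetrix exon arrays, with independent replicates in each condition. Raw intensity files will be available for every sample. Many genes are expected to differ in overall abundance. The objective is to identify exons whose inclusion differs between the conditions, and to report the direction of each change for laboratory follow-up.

Use RMA to summarize exons and genes alike. Avoid combining PLIER exons with IterPLIER genes, because the gene estimates overreact relative to the exon estimates, creating apparent skipping in up-regulated genes and apparent inclusion in down-regulated genes. Stricter thresholds leave this bias intact. Test per-sample log2 exon-minus-gene values between conditions, and report their group difference as the splicing index. Before releasing results, verify that this index has a correlation near zero with log2 gene fold change. Treat each hit as provisional until RT-PCR confirms it.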